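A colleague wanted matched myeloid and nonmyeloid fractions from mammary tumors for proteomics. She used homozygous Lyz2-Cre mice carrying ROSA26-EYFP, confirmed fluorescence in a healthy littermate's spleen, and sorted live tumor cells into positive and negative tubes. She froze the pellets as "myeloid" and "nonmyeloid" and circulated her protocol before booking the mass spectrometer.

The negative tube may contain most of the neutrophils. Healthy spleen cannot validate this separation, because tumors can leave roughly four-fifths of neutrophils and half of monocytes, macrophages and CD11b+ dendritic cells unmarked, even with Cre on both alleles.

This is not seen consistently across laboratories, so she should check a fresh tumor. She should identify each population by surface staining and read its EYFP against a Cre-negative tumor-bearing control. Alveolar macrophages from the reporter animal should be nearly all positive. If tumor coverage is poor, she should repeat the separation using antibodies.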